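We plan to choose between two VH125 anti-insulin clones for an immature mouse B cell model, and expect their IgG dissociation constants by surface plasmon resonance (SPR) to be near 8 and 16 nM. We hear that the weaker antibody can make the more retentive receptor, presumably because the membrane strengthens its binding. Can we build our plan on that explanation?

A hasty SPR choice could discard a clone that holds insulin roughly tenfold longer on cells. Membrane strengthening is only one possible cause, since assay conditions also differ, so derive retention from measurements.

Load labeled insulin, then block rebinding with excess unlabeled insulin. Assuming one dissociation rate, bound label B obeys dB/dt = −koff × B. Hence signal = background + amplitude × exp(−koff × t), and half-life = 0.693/koff.

Your best bet is to choose by half-life and occupancy at matched receptor levels, confirming at 37 °C with host insulin before predicting capture in animals.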